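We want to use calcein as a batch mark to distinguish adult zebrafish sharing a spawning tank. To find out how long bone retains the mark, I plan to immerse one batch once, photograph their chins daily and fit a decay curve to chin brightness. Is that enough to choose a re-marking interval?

Chin fluorescence comes from both bone and the dead, keratinized caps of breeding tubercles. Caps can shed within a day, especially after spawning, which your curve would misread as dye leaving bone. Replacements become stainable after 7–14 days, but would need another bath.

Locate tubercles in reflected light and fluorescence each day. Exclude every position they ever occupy, plus their surrounding glow, and fit only the remaining bone signal. Alternatively, read the mark at a tubercle-free site. The size of this bias is unknown, so compare curves with and without exclusion.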